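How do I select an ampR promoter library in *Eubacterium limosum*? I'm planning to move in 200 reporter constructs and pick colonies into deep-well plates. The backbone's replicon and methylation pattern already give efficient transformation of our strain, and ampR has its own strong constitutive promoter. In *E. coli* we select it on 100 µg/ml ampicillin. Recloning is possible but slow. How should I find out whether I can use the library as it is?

Best answer. Restriction barriers are the standard worry when changing hosts, but your transformation efficiency says that they're dealt with.

What you're also moving is a selection recipe, and it's easy to treat recipe and gene as one thing. When a borrowed recipe fails in a new host, the gene may still be serviceable with a different drug, dose or medium. Ampicillin plates won't distinguish your transformants from the background in *E. limosum*, even if you lower the dose, and you could end up recloning 200 constructs for nothing.

Don't give up on ampR until you've tested carbenicillin and broth. It works in this species on carbenicillin agar at roughly 15–25 µg/ml, and protects against up to about 5 µg/ml ampicillin in liquid. There's no established explanation, and the evidence is largely qualitative, so run a pilot with one construct.

Spread the transformation and a no-DNA control on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml. You want a dose that leaves the control blank and still gives colonies, most likely 20–25. Confirm that those colonies contain the plasmid. Then grow one beside the wild type in broth, titrating each drug from 0.5 to 50 µg/ml in similarly close steps, because your deep-well cultures may need a different drug or dose from your plates.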